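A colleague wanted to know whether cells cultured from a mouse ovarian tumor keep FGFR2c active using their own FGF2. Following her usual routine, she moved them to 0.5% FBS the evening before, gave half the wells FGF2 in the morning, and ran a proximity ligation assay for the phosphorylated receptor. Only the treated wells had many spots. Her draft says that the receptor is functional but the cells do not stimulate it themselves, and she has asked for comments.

**Review:** The first claim is supported, but the second goes beyond the data. A night in low serum may have depleted endogenous FGF2. Recombinant ligand bypasses that loss, so the treated wells cannot reveal the problem.

The essential revision is to look for activation in cells kept in 10% FBS, beside a matched set starved for 16 hours, and to stain both for FGF2 without adding any. Each set should include 30-minute treatments with vehicle, FGF2 (10 ng/mL), infigratinib (300 nM) and the two together, in heparan sulfate (5 µg/mL). She should then compare staining with spots per nucleus.

Loss of both ligand and inhibitor-sensitive basal spots after starvation would suggest that her preparation silenced a loop. Neutralization would identify the ligand, and knockdown would distinguish the cells from serum as its source.

This effect has only limited support, from endometrial cancer, and reports from other labs vary. Certain FGF loops need no serum. She should check these mouse cells directly, and her negative result is credible if their FGF2 survives starvation.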